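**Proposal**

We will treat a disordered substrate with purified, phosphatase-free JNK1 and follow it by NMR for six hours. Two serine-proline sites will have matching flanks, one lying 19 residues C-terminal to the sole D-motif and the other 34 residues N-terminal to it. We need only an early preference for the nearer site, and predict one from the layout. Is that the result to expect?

**Review**

Phosphate loss would be the usual concern, but the preparation contains no phosphatase.

Predicting order from a map is risky when a flexible tether makes all targets similarly accessible, because chemistry then decides. Among JNK1 sites about 13 to 43 residues downstream, flanks and serine's edge over threonine can matter much more than distance.

That requires both sites to be downstream, however, and the farther one here is upstream. Orientation is where position does count: upstream sites react very slowly, probably because the chain must double back.

Expect the nearer site to lead, with the other possibly unfinished at six hours. Experience elsewhere is mixed, so check the order in the planned time course. Proceed with the construct as drawn.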